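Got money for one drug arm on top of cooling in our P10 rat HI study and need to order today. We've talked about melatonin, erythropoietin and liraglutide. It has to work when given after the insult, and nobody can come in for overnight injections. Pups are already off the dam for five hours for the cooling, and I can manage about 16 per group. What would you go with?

I'd order melatonin. It works after the insult in neonatal rats, has added to cooling in piglets, and needs only daytime injections.

1. Give 15 mg/kg intraperitoneally straight after hypoxia, then at 24 and 48 hours.
2. Dissolve it in DMSO and dilute in saline to 1.5 mg/mL and 5% DMSO, for dosing at 10 mL/kg. Make it fresh, protect it from light and check for precipitate. Avoid ethanol, which can itself alter injury.
3. Give the cooling-only group matching vehicle, randomise within litter and sex, and score blind.
4. Check rectal temperatures during cooling and after rewarming, since melatonin can lower them.

Sixteen per group gives you 80% power for a difference of about one standard deviation, so make cooling plus melatonin versus cooling plus vehicle your single primary comparison. If cooling already leaves little damage in your hands, pilot a slightly longer hypoxia so there is room to show a benefit.

Erythropoietin suits your schedule, but it appears to add nothing to cooling and is a better choice for studies without hypothermia. I'd pick liraglutide only if GLP-1 signalling is your real interest, because it can suppress feeding in pups that have already missed five hours of milk. In that case, check blood glucose in a few injured, dosed pups first. The related drug semaglutide can cause hypoglycaemia in injured mouse pups, which may mask protection, though liraglutide in rats may differ.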